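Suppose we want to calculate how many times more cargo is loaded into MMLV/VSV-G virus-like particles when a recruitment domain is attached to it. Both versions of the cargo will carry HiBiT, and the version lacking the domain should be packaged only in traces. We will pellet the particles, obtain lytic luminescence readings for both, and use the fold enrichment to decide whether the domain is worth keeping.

Each reading is R = S + B, where S comes from the tag and B is background. These concentrated particles give signal even when untagged, so buffer underestimates B. The leftover background could dominate the trace denominator and understate enrichment.

Estimate B from equal volumes of replicate, identically pelleted untagged preparations of each version. Then enrichment = (R₁ − B₁)/(R₀ − B₀), where 1 means with the domain and 0 without.

Quote this ratio only if both readings clearly exceed their untagged spread, confirming weak ones by immunoblot. Otherwise, report the faint cargo as not detected above untagged background and give no fold value.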